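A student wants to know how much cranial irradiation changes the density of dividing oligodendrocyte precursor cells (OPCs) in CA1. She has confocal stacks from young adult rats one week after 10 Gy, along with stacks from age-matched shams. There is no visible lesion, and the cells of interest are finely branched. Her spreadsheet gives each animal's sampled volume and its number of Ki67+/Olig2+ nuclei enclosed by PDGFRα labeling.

Any count is the sum of the intended cells and whatever else meets the scoring rule. Write the observed density as D = P + M, where P represents dividing OPCs and M represents dividing microglia accepted by mistake. With c = M/D, we have P = D(1 − c), and therefore:

OPC fold change = observed fold change × (1 − c_treated)/(1 − c_sham).

The last factor matters when the rule is simply NG2 plus Ki67. Microglia can show NG2 labeling and keep their branches while dividing, even without a lesion, and dividing microglia become about eightfold more numerous in such rats a week after this dose. Under that rule, Iba1+ cells must be excluded even among branched cells far from vessels.

This student, however, required both PDGFRα and Olig2, a combination that excludes microglia. Thus M is effectively zero in both groups, and the factor equals one. She should divide each count by its volume in cubic millimeters, average across animals within each group, and take the irradiated-to-sham ratio. No further stain is needed.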